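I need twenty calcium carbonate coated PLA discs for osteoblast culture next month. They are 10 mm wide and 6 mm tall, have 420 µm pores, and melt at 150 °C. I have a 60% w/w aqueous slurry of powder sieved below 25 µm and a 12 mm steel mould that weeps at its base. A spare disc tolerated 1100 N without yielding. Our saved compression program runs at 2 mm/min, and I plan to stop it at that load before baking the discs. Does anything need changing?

Yes, change 2 mm/min to 150 mm/min, and keep that speed right up to 1100 N. Your saved program would expel water and reach the load, yet probably leave the discs barely coated. The suspected cause is that minutes of weeping turn the slurry into a paste too stiff to enter even 420 µm pores. A stroke lasting seconds gets it inside first.

Weigh each disc dry, add about 1 mL of slurry, and press in displacement control. Try a spare first, and correct any overshoot by setting the trigger lower instead of slowing the approach. Bake at 155 °C for 45 minutes with the powder still packed around the struts. Once the discs are cool, sonicate them in water for 30 minutes and dry them.

The added mass should be about 6–8% of the final mass. Cut one disc open to see that the mineral reached its centre. The loss at low speed has not been quantified, so run a spare on your old program if you want to know its size.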